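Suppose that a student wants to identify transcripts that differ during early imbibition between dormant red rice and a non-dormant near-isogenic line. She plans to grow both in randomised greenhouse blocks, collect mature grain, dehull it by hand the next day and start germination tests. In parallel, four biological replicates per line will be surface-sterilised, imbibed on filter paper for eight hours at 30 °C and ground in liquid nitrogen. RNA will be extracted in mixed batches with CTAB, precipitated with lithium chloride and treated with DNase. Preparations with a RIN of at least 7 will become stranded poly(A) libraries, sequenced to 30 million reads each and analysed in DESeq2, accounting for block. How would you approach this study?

At eight hours, the libraries will count polyadenylated RNA from the whole grain, including messages stored during maturation and those made since wetting. We could therefore see differences even if the lines responded to water identically. That would matter for a claim that imbibition induced particular genes, but she is asking which transcripts differ at this stage. Stored messages are a legitimate part of that answer, so a dry-grain series is not essential.

Could the material hide a signal? Starch and the red pericarp's proanthocyanidins can spoil RNA extraction, but CTAB and lithium chloride suit such tissue, and the integrity threshold screens out badly degraded preparations. Endosperm will dilute embryo transcripts somewhat, although the embryo is rich in RNA for its size and 30 million reads should cover all but the scarcer messages.

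Now suppose the grains on the filter paper did not differ in dormancy at all. We would probably still get a gene list, because the introgressed segment carries its own expression differences. There are two plausible routes to that outcome. Freshly harvested rice can retain some dormancy even in a nominally non-dormant line, and dehulling can release dormancy that depends on the hull. Many red rices stay dormant without their hulls, and her germination tests on fresh, dehulled grain address both possibilities. The remaining gap is that only the RNA samples are described as surface-sterilised. Bleach or peroxide can weaken the covering layers and promote germination, so untreated test grain might not represent what she sequences.

I would go ahead with one precaution: give the germination-test grain the same sterilisation and 30 °C imbibition, keeping the RNA samples frozen until that test shows a clear contrast. If it does, I am fairly confident the design will identify the differences she wants, as candidates associated with dormancy.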